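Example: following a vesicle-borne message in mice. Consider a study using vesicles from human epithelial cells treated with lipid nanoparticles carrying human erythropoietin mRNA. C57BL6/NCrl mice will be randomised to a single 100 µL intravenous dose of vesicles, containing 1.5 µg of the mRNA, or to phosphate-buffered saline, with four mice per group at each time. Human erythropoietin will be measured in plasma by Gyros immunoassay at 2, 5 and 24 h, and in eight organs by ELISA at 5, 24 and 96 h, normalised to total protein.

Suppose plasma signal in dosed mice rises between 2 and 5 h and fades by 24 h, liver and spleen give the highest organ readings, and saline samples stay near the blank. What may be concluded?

I first wonder whether the antibodies are seeing mouse erythropoietin. Saline mice have that too, and they read near the blank. The comparison would fail only if dosing raised the mouse hormone greatly and the assays recognised it well. That normally takes hypoxia or anaemia, neither of which I expect from this injection, so I find it unlikely.

The dose also differs from saline in possibly carrying human erythropoietin protein made by the donor cells. However, an intravenous protein bolus should be highest early and then fall. To explain a rise between 2 and 5 h, I would need substantial delayed release of intact protein, whereas uptake, translation and secretion predict that timing naturally.

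For the organs, normalising to total protein does not cancel trapped blood or uptake of circulating hormone. Liver and spleen are plausible production sites because they collect injected particles, but their readings alone cannot prove local synthesis.

I would conclude that the vesicle preparation delivered functional mRNA that the mice transiently translated into human erythropoietin, with secretion into plasma and the highest measured tissue levels in liver and spleen. That conclusion applies to the preparation as injected, without establishing its purity or its efficiency relative to nanoparticles.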